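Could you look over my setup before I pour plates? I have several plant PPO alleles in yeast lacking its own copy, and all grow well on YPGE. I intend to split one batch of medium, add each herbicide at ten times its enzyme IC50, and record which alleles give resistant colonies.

Choose a separate pH for every herbicide, and expect to need hundreds of times the IC50. At tenfold, even sensitive alleles will probably form colonies.

Plate wild type at pH 3 and pH 6 across doubling doses, keeping whichever condition nearly eliminates growth while its solvent control stays healthy. Reasonable first guesses are 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6, since acidity weakens carfentrazone. Evidence for these settings is limited. Some strong inhibitors, including fomesafen, may fail at both pH values, and colonies then cannot establish resistance.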